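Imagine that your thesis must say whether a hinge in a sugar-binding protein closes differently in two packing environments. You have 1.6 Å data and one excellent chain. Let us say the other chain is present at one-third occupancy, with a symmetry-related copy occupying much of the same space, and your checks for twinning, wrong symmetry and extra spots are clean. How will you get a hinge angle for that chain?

Such data arise because diffraction averages mutually exclusive placements, superimposing two faint densities that you can easily mistrace. So rebuild in a temporary, clash-free tripled cell, with three ordered chains and one partial chain, all fully occupied. Reindex the tripled direction, say as (3h, k, l), and flag every reflection, keeping existing free-R assignments. REFMAC5 fills the unmeasured two-thirds from your model, separating the densities without adding evidence.

You may write that random disorder probably explains the overlap. Writing that the separated map confirms your hinge goes too far. Validate thoroughly, collapse, refine at 0.33 occupancy, and measure the angle in the true cell.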